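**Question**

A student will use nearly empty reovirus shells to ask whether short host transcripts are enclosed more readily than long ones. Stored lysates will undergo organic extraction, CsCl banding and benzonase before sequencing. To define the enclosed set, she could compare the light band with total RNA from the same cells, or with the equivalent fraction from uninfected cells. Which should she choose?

**Model answer**

Her evidence for enclosure is joint purification, which also rewards anything that merely keeps company with the target. Photosystems, for example, retain loose pigment through repeated separations, and their spectra present it as built in.

Her loose pigment is cellular RNA at the shells' density. Against total RNA it could appear enriched, so she would overcount cargo and might credit the shells with a length preference created by purification.

She should choose the uninfected fraction, because cellular RNA needs no capsid to survive extraction, banding and benzonase. She should match cell numbers, gradient position and every treatment, ideally across three preparations. Only transcripts significantly enriched over this control, initially by eightfold or more, should enter her analysis of length.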